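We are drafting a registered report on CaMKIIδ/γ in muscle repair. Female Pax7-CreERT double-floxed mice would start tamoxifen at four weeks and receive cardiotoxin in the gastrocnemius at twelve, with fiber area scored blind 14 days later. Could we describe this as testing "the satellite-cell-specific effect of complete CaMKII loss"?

That goes too far. Quiescent satellite cells can retain CaMKII three months after tamoxifen, so the calendar cannot support "complete loss."

Register measurements of recombination, purity and protein in freshly sorted cells from each validation mouse's uninjured and once-regenerated legs, including controls. Remedy poor deletion or sorting first. If protein persists and declines only with regeneration, pilot two injuries against one. Leave eight weeks between injuries, check depletion, fiber size and Pax7-positive cells in separate animals before the second, and score area 14 days after it. Treat Cre-negative floxed littermates and Cre-only mice alike, and plan for a deficit of around 10–15%.

Given the corresponding results, you could safely write "CaMKII remained detectable before injury and was reduced after regeneration" and "fibers were smaller after reinjury." You would overreach with "CaMKII persisted because of its long half-life" or "residual kinase rescued the first repair."

Fusion also puts knockout nuclei into fibers. Remove "satellite-cell-specific" and "complete," and register the protein check as the step that selects your injury schedule.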